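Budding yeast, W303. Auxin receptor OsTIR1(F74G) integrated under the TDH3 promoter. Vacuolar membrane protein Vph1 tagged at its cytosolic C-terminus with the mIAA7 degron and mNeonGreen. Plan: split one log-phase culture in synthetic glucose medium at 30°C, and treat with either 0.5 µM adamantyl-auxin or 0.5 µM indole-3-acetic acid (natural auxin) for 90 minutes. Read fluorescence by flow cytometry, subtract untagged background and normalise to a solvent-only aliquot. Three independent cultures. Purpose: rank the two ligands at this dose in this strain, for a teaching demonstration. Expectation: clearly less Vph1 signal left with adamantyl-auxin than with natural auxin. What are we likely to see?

The signal starts as mNeonGreen on the cytosolic face of the vacuole. For it to fall, a ligand must enter the cell, bind the receptor and trigger ubiquitination, and the fluorophore must then be destroyed or quenched.

Both ligands are weak acids, so acidic synthetic medium favours their accumulation in the cytosol. That could make natural auxin more effective than its nominal dose suggests. However, even wild-type TIR1 is normally used in yeast with hundreds of micromolar auxin, and F74G enlarges the binding pocket, weakening the response to natural auxin while accommodating bulky derivatives. At 0.5 µM, adamantyl-auxin should engage the receptor strongly and natural auxin only weakly.

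The degron faces the cytosol, so the ligase can reach it. Ligand-independent degradation could shrink the starting signal, but it is low with F74G, Vph1 is abundant, and the solvent aliquot shares the same baseline.

The less certain step is what follows ubiquitination. Vph1 is a multipass subunit of a large complex, so extraction for the proteasome may be slow. It could instead be sorted into the vacuolar lumen, where fluorescent proteins resist proteolysis and would still be seen by a cytometer. Signal could therefore outlast the protein. However, this ligase builds chains that favour extraction and proteasomal destruction, and the proteasome could also remove the exposed tag without clearing the whole protein. Any mNeonGreen reaching the lumen should be partly dimmed, because its pKa lies near vacuolar pH, although that dimming would weaken as V-ATPase is lost. These routes could leave a substantial residue, but none would favour natural auxin.

Finally, synthesis and growth continue for about one doubling in every aliquot. Splitting one culture and normalising to solvent accounts for this, and ranking the ligands does not require complete depletion.

The likely result is clearly lower fluorescence with adamantyl-auxin, though probably above background, with natural auxin staying near the solvent value. The demonstration should go ahead as planned.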